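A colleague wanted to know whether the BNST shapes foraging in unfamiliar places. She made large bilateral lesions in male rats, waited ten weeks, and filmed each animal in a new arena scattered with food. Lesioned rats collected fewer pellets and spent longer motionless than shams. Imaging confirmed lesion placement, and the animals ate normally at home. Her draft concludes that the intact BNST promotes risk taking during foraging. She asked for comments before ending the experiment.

Keep the rats and repeat the foraging test with synchronized video and EEG before drawing this conclusion. The BNST is mostly GABAergic, so even a nonselective lesion removes inhibitory neurons. In mice, their chronic loss can cause epilepsy within one to two months, probably by releasing the posterior basolateral amygdala from inhibition. New surroundings appear to provoke attacks. An animal that is seizing or recovering will collect little food, however accurate its lesion or healthy its appetite.

The evidence is limited and comes from male mice, and the role of novelty has not been quantified. Whether rats share the risk needs checking directly.

1. Give the existing films, including handling, to a blinded scorer. Modified Racine stages 1 through 6 are facial movements, head nodding, unilateral forelimb clonus, bilateral clonus with rearing, falling and death. Search the husbandry log for unexplained deaths.
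2. Implant lesioned and sham rats with frontal and parietal screws referenced over the cerebellum. Once they have healed, acquire at 1 kHz for several days at home, then continue through transfer and foraging in an arena they have never seen. That session is essential, because films miss subtle seizures and home recordings miss those caused by testing.
3. Match motionless periods to the trace. Using baseline and sham data to set thresholds, identify spikes and high-amplitude discharges that give way to flattening.
4. State how many rats in each group seized. Present immobility and pellets per minute both overall and after removing ictal and postictal intervals, as judged by EEG recovery.
5. Address normal BNST function with reversible inactivation or testing soon after surgery, monitoring EEG there as well.

A persistent deficit could still be a consequence of epilepsy, while a brief negative recording leaves infrequent or deep seizures possible. The present draft should say that lesions reduced foraging and that seizures have not been excluded.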